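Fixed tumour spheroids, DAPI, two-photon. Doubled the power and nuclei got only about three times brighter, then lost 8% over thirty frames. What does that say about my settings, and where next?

Your settings are probably reasonable, though excitation may be starting to saturate. Two-photon signal ideally goes as power squared, so doubling should give four times the brightness. Threefold corresponds to an exponent of about 1.6, and fixed DAPI can fall a little short of 2 even before clear saturation. The 8% loss is mild bleaching, under 0.3% per frame, which is fine for counting or morphology.

Check the measurement before blaming the dye, though. Detector offset and background shrink the ratio, so subtract a nearby empty region from both readings. Look for clipped pixels too, and lower the gain if you find any. If you doubled a software percentage, use a meter after the objective, because that scale is often not linear in milliwatts.

The quickest test is to image one plane at five powers, from half your original setting to the doubled one, then repeat the first to check for bleaching. Plot background-subtracted intensity against measured power on log axes, where the slope should be near 2. If it flattens at the top and lowering the gain straightens it, the detector was limiting. If bright and dim nuclei at the same depth still flatten together, excitation saturation is likely, and you should work below the bend.

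For the next run, keep the doubled power if there is no bend, at around 750 nm with a dwell of 1 to 2 µs and two to four frames averaged. Roughly 5 to 15 mW at the sample is a reasonable starting range near the surface. Below saturation, bleaching of fixed DAPI can rise roughly in step with signal, so lower power with more averaging may be no gentler. This may not hold at your wavelength or in your mountant, so compare thirty frames at the doubled power with ninety at the original on fresh fields. They collect about the same light, so if the losses are similar, use the faster setting. For intensity measurements, use fresh fields and an antifade mountant.

If you raised the power because the cores were dim, ramp it with depth instead. Should they stay dark, stain overnight with 1 to 5 µg/mL DAPI in 0.3% Triton X-100 and clear the spheroids. Even a night in 80% glycerol helps.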